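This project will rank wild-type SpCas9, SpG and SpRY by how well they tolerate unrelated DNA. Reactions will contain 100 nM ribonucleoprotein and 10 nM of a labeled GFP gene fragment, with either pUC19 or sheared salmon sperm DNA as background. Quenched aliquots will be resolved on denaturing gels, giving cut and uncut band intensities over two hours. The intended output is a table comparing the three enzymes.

Each background will be titrated independently from zero through 0.01, 0.05, 0.2 and 0.6 mg/mL, because matching mass does not match inhibition. At the highest dose, salmon DNA can silence relaxed variants and sharply reduce wild-type yield while leaving its fast rate near the plasmid value. Rates alone would therefore mislead. We will fit cut/(cut + uncut) with exponentials whose amplitudes float, and tabulate amplitude beside rate. Enzymes will be ranked within each background, at a dose where all three yield measurable product. Baseline traces will be entered as detection limits.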